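Magnetic beads coated with the antibody ACSA-2 are used to pull astrocytes out of young mouse brain. They also bring along many cells of the myelin-forming lineage, probably because some bear the same surface antigen. Those cells' transcripts can then be reported as astrocyte products.

Whenever one selector defines a population, anything else that it catches is silently added to that population's account.

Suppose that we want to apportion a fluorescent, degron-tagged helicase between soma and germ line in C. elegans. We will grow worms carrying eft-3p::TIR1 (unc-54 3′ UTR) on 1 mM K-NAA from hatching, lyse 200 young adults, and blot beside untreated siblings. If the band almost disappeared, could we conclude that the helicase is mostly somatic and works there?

Match the parts:

- The beads correspond to the driver.
- Astrocytes correspond to the soma.
- The accompanying cells correspond to germ cells.
- Misassigned transcripts correspond to germline helicase counted as somatic.

The blot could therefore overstate the somatic share. Unwanted brain cells can be removed beforehand, but removing germ cells would discard half of this question, so they must be observed directly.

Neither conclusion follows yet. Although designed for the soma, this driver can strongly deplete germline targets, probably through a little TIR1 made there. Not every laboratory sees it, so check your helicase. Image marked germ cells after the same treatment and calculate the fraction remaining as (test − background)/(reference − background). Background comes from untagged worms with driver and marker, and the reference from tagged worms without TIR1. Interpret the lost band as somatic only if that fraction stays near one. To learn where the helicase works, compare phenotypes after germline-only (sun-1p) and single-tissue (ges-1p or lim-7p) depletion, measuring germline protein in each.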